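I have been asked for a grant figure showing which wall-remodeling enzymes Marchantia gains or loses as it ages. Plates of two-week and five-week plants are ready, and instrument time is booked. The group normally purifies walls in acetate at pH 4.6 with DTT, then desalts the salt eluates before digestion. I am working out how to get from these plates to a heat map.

A rushed heat map could show enzymes disappearing with age when oxidized phenolics had merely hidden them. Older thalli darken badly despite DTT, although their phenolic totals resemble those of easily extracted grass leaves. Our desalting columns will not rescue them.

Both ages must therefore go into buffer freshly supplemented with 10 mM TCEP, a phosphine that still reduces in acid, 20 mM DTT and 1% polyvinylpolypyrrolidone, retitrated to pH 4.6 before grinding. Paler extracts do not prove equal recovery, so I will inspect yields and replicate gels before interpreting any absence.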